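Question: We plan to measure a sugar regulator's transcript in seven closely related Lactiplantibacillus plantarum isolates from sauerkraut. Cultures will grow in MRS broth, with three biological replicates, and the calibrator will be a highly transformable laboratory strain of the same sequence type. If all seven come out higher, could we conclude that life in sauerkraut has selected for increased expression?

Best answer: All seven comparisons hinge on one domesticated strain. Established stocks often have gaps unrelated to the study at hand, and one loss in the standard looks just like a gain in every sample. The human liver cancer line HepG2, for example, has barely any RNA for the normally widespread enzyme NSD1, so it would be a poor guide to normal levels.

Your calibrator's transformability suggests where to look. It may be missing a restriction-modification system, and with it some DNA methylation. In group B Streptococcus, the easily transformed BM110 lacks SagCOH1II, which about 90% of its clonal CC17 lineage carry. Because that system's methylation raises nanR transcription, the laboratory strain is the outlier. Something similar could masquerade as adaptation in your experiment, though that's only a suspicion, and most methylation sites don't affect expression.

You could conclude only that the isolates exceed this strain. To go further, compare intact restriction-modification genes, and use methylation-aware sequencing to inspect sites just upstream of your regulator. Add relatives from other habitats, including carriers and noncarriers of any system that differs, and treat isolates as replicates. If methylation explains the gap, expression should follow carriage regardless of habitat. Pursue adaptation if the sauerkraut isolates remain higher among strains with matching systems.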